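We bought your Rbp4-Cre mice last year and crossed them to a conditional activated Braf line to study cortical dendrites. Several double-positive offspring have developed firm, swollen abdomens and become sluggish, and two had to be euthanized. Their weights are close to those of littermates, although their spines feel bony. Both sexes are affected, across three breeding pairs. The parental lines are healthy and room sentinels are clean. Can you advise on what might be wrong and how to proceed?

The likeliest cause is liver enlargement or tumors, because Rbp4-Cre also recombines in liver, where signaling from Braf through MEK and ERK drives hepatocyte proliferation. Fluid or bowel distension is also possible. Bony spines at normal weight suggest that abdominal mass is hiding wasting.

Please pause these matings and have your veterinarian examine all double-positives today, setting endpoints by body condition and distension. Keep them freely fed, since even mild restriction can be fatal when this driver activates MEK1. At the next euthanasia, necropsy alongside a littermate, comparing liver-to-body weight ratios, fixing liver, spleen, pancreas, gut and any masses, and freezing samples. Histology plus PCR for the recombined Braf allele should settle it.

If confirmed, it will probably recur with new breeders. Instead, deliver Cre to the Braf line by cortical AAV or in utero electroporation. Treat existing dendrite data cautiously, since illness can alter morphology, and don't read the sluggishness as evidence of cortical dysfunction.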